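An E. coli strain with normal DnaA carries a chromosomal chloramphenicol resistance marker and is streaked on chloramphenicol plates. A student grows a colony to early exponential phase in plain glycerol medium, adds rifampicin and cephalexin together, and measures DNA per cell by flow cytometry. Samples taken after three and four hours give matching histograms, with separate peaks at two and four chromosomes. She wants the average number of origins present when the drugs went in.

Consider a cell holding k origins at drug addition. If every fork finishes, each origin ends up on its own complete chromosome. Each origin that fires after treatment adds one more. With e such firings and no division, the final chromosome number is n = k + e. Averaging over cells gives

mean k = Σ n·f(n) − mean e,

where f(n) is the fraction of cells with n chromosomes.

The last term matters when chloramphenicol is the arresting drug. Initiation can then continue after translation has stopped, raising the count while leaving sharp peaks. Reports of that effect are mixed, and anyone relying on chloramphenicol should check it against rifampicin in a split culture.

Here, chloramphenicol served only for selection on plates. The arrest came from rifampicin, the preferred reference, so she can make the usual approximation that e is zero, although instant arrest is unproven. Cephalexin blocked division, and the stable, separate peaks support completion. She should go ahead and report mean origins = 2·f(2) + 4·f(4).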